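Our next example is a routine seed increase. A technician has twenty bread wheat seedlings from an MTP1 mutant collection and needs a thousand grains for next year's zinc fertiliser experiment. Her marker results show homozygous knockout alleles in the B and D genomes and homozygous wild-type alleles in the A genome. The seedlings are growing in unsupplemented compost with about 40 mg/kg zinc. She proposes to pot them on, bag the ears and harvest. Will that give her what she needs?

The A-genome copy is intact, and that settles it. Even one working MTP1 allele keeps wheat fertile in compost, and her plants have two.

Why did I look there first? When every copy is lost, the stem nodes stop holding back surplus zinc, and ordinary compost can sterilise both the male and the female organs. Halving the soil zinc does not bring back selfed seed. Such plants need their roots washed as seedlings and a move to sand and perlite, with a feed containing about 0.005 µM zinc. Her plants still have the transporter, so that would be extra labour for nothing.

She should go ahead as she proposed. First, she labels each plant with its genotype and pots it on into the same compost, leaving the root ball intact. Second, she puts a few wild-type plants on the same bench, so that she can recognise any general glasshouse problem. Third, she waters and feeds on the normal wheat schedule. Fourth, she bags the ears before they flower to exclude stray pollen. Fifth, a couple of weeks after flowering, she checks that grains are swelling. Finally, she harvests the ripe ears, threshes each plant separately, and stores the seed cool and dry.

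Will there be enough? She needs only fifty grains per plant, which is a modest demand on healthy potted wheat. And because all three loci are homozygous, the offspring will have the same MTP1 genotype as their parents. A marker check on a few seedlings will guard against mixed-up packets.

She should not expect this harvest to be especially rich in zinc. Enrichment in this sort of partial mutant depends on added zinc, and the evidence comes from one cultivar, so next year's experiment should test it against wild-type controls. For now, her usual compost will do the job.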